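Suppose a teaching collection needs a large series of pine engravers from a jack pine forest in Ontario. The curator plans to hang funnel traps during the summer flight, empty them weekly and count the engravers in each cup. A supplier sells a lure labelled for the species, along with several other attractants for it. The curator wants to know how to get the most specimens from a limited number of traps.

A lure sold for a species need not be its best attractant at a given site. The spruce beetle shows how large the gap can be. In infested New Brunswick stands, funnel traps with MCOL, seudenol and spruce terpenes catch several times as many as the commercial Atlantic lure, with far fewer of the predator *Thanasimus dubius*. That blend is the default there. Whether it matches the local pheromone or is simply stronger anywhere is unsettled.

For pine engravers, such a gap is something to check for, and the candidates should be built from that species' own attractants.

1. Choose the commercial lure and two candidate blends, keeping any host odours identical.
2. During local flight, set out about ten blocks, each containing all three lures in random order, at least 15 m apart.
3. Identify the catch, and count engravers and predators separately.

The comparison shows which lure works in this forest, though it cannot show why. Adopt a candidate if it wins consistently across blocks, and otherwise keep the commercial lure.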